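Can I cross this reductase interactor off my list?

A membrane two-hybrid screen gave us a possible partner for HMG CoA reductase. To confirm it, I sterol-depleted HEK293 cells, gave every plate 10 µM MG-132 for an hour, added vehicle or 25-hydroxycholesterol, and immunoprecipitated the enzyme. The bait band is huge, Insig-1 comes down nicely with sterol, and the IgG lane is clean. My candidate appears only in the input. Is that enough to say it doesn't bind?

**Accepted answer**

Blots like yours can arise either because the protein doesn't bind or because the pretreatment pushed its binding below detection. MG-132 protects reductase and can boost the Insig-1 that comes with it, yet it can reduce recovery of another real partner, UBIAD1. Your controls would look good under either explanation. Having the drug on every plate doesn't cancel the problem, since it may flatten the response to sterol.

For now, you can say only that binding was undetected in proteasome-inhibited cells. To go further, repeat with and without MG-132 on the same day:

1. Put four sets of plates in 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate for 16 hours.
2. Give two sets your usual MG-132 pretreatment and the other two its solvent.
3. Within each pair, add vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Confirm that timing beforehand in your line with a drug-free time course of bait and partners. Skip geranylgeraniol and additional mevalonate, which favor UBIAD1 leaving for the Golgi.
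4. Lyse on ice in 1% digitonin plus protease inhibitors, then do the IP. Run your IgG control on a sterol-treated sample.
5. Probe for reductase, your candidate, Insig-1 and UBIAD1. Both known partners should go up with sterol in the drug-free pair.
6. Compare lanes using (partner − background) ÷ precipitated reductase.

The drug-free pair matters most. Expect a smaller bait band there, and pool more plates if necessary. The other pair shows what the drug does to your candidate, which could include helping it.

I wouldn't promise that your hit will reappear. The evidence covers just one affected partner in one cell line, and it indicates weaker binding without establishing complete loss. If the candidate is still missing without inhibitor while both known partners respond, you have a much better reason to move on.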